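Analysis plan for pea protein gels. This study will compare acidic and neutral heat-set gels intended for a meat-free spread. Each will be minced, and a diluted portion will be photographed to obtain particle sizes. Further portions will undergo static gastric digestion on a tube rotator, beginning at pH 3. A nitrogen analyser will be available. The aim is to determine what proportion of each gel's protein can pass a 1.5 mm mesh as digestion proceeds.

The primary outcome will be passage measured by sieving, since images taken before digestion can overpredict it. Minced whey gel set at pH 3 appears mostly fine enough for this mesh, yet retains about a fifth of its nitrogen after 30 to 90 minutes of tumbling, while pH 5 whey mince of similar mean size passes fully. It is unknown whether pea gels do likewise, so both formulations will be checked.

Duplicate digests will be sieved at each time, with early sampling included. All will receive an equal, small water rinse, and aliquots will be weighed without delay to limit evaporation. We will calculate passage (%) = 100 × (F − B) ÷ M, where F is total filtrate nitrogen, B is nitrogen in the enzyme-and-fluids blank, and M is nitrogen in the fresh mince used. Passage will not be interpreted as proteolysis, which requires a separate assay of free amino groups.

Measured and image-predicted values will be compared for each gel and time. Images will be accepted where they agree. Otherwise, the sieve result will be reported with the digestion conditions.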